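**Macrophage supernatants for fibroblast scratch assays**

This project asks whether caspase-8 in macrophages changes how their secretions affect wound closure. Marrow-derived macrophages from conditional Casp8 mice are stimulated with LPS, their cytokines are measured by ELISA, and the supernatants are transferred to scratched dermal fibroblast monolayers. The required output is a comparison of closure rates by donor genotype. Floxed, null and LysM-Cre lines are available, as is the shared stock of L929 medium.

1. Choose Casp8 flox/flox LysM-Cre donors and Cre-negative littermates. Exclude the null allele, because loss after one excision may kill early progenitors and select undeleted cells. The fibroblasts would then receive essentially control supernatant in both groups.
2. Grow marrow in DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL recombinant M-CSF. The L929 stock supplies an uncertain dose and undefined extras.
3. Omit routine necrostatin-1 and Ripk3 deletion. Cells can grow without them, and both dampen the cytokine differences being transferred.
4. Pilot steps 1 and 2 together, checking yield, macrophage markers, and deletion by PCR and immunoblot. Their separate contributions are untested, and experience elsewhere is inconsistent.
5. Seed 1.75 million cells per well in six-well plates on day 6, so that supernatants are comparable. Add 10 ng/mL LPS on day 7 and harvest at 3, 6 and 12 hours.
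6. Measure LDH with the cytokines, since deficient cultures die more and released contents could affect closure.
7. Run the scratches with an LPS-containing, cell-free medium control to account for carryover.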